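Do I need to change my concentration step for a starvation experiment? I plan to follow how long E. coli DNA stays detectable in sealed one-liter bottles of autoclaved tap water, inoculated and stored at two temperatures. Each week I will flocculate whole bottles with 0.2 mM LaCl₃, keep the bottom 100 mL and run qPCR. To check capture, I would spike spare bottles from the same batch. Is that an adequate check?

Best answer: Yes, it is. The time to worry is when autoclaved water stands in for samples that will come straight from a faucet. Lanthanum can collect more than 60% of the bacteria in autoclaved tap water yet only about a tenth in the untreated water, which is no enrichment when you keep a tenth of the volume. That is when you would compare capture with and without sodium bicarbonate.

Your experimental bottles hold autoclaved water themselves, and the spares come from the same batch. Your check therefore measures capture in the very water you will be sampling.

Spike two spare liters with about 10⁶ CFU each, add the LaCl₃, mix for 20 minutes and allow an hour for settling. Draw off the upper 900 mL, homogenize the remainder and run qPCR on DNA from both portions. Multiply each concentration by its volume, then divide the amount in the floc by the sum. That gives the split between phases, which differs from absolute recovery. Go ahead with lanthanum alone and the check you planned.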